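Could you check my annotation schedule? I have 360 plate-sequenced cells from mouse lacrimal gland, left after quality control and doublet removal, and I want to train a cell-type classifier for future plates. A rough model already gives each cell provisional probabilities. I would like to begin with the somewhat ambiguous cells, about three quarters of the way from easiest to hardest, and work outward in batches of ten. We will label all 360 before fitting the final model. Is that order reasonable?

In expression data cleared of doublets, the cells a classifier finds hardest tend to be especially useful training examples. That matters when a few hundred labels must be chosen from a much larger pool. Drawing every batch from around the 75th percentile of uncertainty then leaves the hardest cells out, and the model can end up worse than one trained on a random draw. In that situation you would label from the very top of the ranking.

You, however, have 360 cells and will label 360. Every ordering produces the same training set, with the hardest cells included, so go ahead with your schedule.

Work through the batches using consistent marker criteria, and judge each cell from its expression without simply accepting the provisional call. Look individually at anything that still resembles two cells captured together. There is no need to retrain and rerank between batches. When you finish, estimate balanced accuracy by cross-validation, stratified by type where the counts allow, and fit the final classifier to the complete set.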